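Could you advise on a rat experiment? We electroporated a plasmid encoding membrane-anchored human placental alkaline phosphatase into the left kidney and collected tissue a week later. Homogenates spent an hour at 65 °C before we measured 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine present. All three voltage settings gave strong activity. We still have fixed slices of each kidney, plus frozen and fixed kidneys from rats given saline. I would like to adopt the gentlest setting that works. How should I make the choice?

First establish that any setting worked. Mouse kidney can retain high endogenous phosphatase activity despite both heating and L-homoarginine, so strong readings could occur without gene transfer. That evidence is limited and comes from mice, which means you need to measure the rat background yourself.

1. Assay several saline kidneys alongside the electroporated ones, with identical heating and inhibitor. Buffer blanks and other organs cannot show what kidney contributes.

2. Convert slopes to enzyme amounts with placental phosphatase standards, then divide by protein content.

3. For each voltage, subtract the saline mean from the treated mean and calculate a confidence interval.

4. Stain the fixed slices for the reporter, whole and sectioned, beside saline kidney and a known positive tissue.

Choose the lowest voltage that gives a useful excess over saline, supported by staining or reporter mRNA. If saline kidneys read just as high and nothing stains, treat the activity as background and do not rank voltages with it. Weak expression could still be hidden, especially if the controls vary widely.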